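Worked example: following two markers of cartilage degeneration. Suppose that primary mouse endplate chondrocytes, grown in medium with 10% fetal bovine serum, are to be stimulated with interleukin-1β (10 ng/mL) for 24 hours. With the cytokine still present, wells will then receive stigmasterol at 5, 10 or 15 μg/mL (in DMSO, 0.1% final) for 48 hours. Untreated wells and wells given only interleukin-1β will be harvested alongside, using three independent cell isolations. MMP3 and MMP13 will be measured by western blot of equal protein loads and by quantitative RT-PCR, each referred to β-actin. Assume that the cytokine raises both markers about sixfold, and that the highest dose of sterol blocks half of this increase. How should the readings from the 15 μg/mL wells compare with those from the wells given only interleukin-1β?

Set each marker in the untreated wells to 1 after normalising to β-actin. Interleukin-1β raises it to about 6, an increase of 5 units. Blocking half of that increase removes 2.5 units and leaves 3.5. The baseline is still present, which is why the result is not simply half of 6.

The sterol wells also contain DMSO, which the cytokine-only wells lack, so could the solvent distort the comparison? It would have to shift a strong cytokine response substantially. At 0.1%, DMSO is generally well tolerated by chondrocytes in serum-containing medium, and any effect should be small beside the change assumed here. The wells are also harvested together, so both sets have had the same 72 hours of cytokine exposure.

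The expected ratio is therefore 3.5/6, or about 0.58. On western blots exposed within the linear range, the MMP3 and MMP13 bands should be a little over half as intense as in the cytokine-only lanes, with β-actin unchanged. In quantitative RT-PCR, assuming doubling in each cycle, the normalised threshold cycle should come later by log₂(6/3.5), or roughly 0.8 cycle. Protein and mRNA need not agree exactly, but they should move in the same direction across the three isolations.

The 15 μg/mL wells should thus read roughly 40% lower for both MMP3 and MMP13 than the wells given only interleukin-1β, while remaining about 3.5 times the untreated level.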